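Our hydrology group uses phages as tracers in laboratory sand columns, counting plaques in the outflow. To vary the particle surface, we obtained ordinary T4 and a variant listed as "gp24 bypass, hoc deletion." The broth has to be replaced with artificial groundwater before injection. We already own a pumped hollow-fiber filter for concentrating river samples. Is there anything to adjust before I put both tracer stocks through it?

I would prepare the variant differently. It lacks both a head vertex protein and a decoration protein, and that combination can lose infectivity during hollow-fiber processing. An inactivated tracer is invisible to your plaque assay. If you assumed equal yields, you could mistake preparation losses for attachment to sand.

Run it through a gravity size-exclusion column, such as Sepharose 4B, equilibrated with cool, near-neutral artificial groundwater. The phage emerges in the void volume, ahead of the small broth components. Tracers usually get diluted for injection anyway, so you may not need to concentrate it.

If your volumes demand the filter, reserve most of the stock and try a portion alongside ordinary T4, matching the planned pressure, flow and pump passes. Titer the feed, product, permeate and rinse, multiply each by its volume, and express each total as a fraction of the feed. Keep an unpumped portion in groundwater for the same time, since the scant evidence concerns phosphate-buffered saline and your water could cause losses itself. Repeat before scaling up, and titer every injection suspension.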